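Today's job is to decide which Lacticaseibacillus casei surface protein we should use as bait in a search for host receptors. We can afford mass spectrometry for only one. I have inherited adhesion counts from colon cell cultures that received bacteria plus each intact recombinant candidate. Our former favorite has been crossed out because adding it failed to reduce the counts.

I cannot exclude it yet. An intact adhesin may latch back onto bacteria and fasten them to cells, turning expected inhibition into an increase that can exceed tenfold. I will check its binding to each partner by flow cytometry. If it binds both, I will cut it down to a domain that demonstrably binds only the colon cells, then assay that beside the intact form and an irrelevant control. Fewer bacteria per cell with the domain, and more with the intact form, would put it back among the possible baits.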